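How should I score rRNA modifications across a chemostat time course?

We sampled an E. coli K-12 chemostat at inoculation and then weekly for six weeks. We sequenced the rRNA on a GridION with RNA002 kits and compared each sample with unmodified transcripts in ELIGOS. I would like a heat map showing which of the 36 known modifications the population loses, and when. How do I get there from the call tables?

The usual approach scores every uncalled site as lost, but that shows about five losses even in wild type. Judge each site by whether it is detectable in your identically processed inoculum.

Identical chemistry does not guarantee equal visibility. With RNA002 and ELIGOS, 23S m6A2030 is normally called, while m6A1618, all three m5C sites and 16S m4Cm1402 are missed. A disappearing A2030 call therefore suggests reduced RlmJ methylation. Other labs' results are mixed, so check this pattern at time zero.

1. Start with an odds ratio of at least 2.5 and an adjusted P of at most 0.00001, then tune on the inoculum's known sites.
2. Search about five nucleotides either side, since signals can be displaced.
3. Colour uncalled sites grey, for undetermined, if the inoculum also lacks them or coverage is poor.
4. Mark the remaining absences as candidates and compare error rates. A transcript-like rate supports loss, an intermediate rate suggests partial modification, and an inoculum-like rate suggests a threshold artefact.

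Confirm candidates by oligonucleotide mass spectrometry before labelling them lost.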